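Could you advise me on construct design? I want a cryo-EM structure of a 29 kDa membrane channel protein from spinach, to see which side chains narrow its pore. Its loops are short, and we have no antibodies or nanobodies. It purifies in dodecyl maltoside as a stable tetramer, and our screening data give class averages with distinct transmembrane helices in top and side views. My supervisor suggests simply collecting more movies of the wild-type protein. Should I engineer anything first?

Your supervisor is right, and I would collect on the protein you have.

Engineering becomes necessary when a small membrane protein offers too little signal to align within its micelle. In that situation a BRIL fusion may flex, and it can be better to graft in a relative's nanobody-binding loop and enlarge the nanobody with a universal Fab. Your particle, however, is a tetramer with about 116 kDa of protein, and the helices in your class averages show that it already aligns on its own features. There is no need for a fiducial.

1. Freeze the tetramer peak and select areas with thin ice and well-separated particles.
2. Collect a full dataset, checking that the range of views stays broad.
3. Classify the particles and make an initial reconstruction without symmetry.
4. Apply fourfold symmetry if that map supports it, and run non-uniform refinement to handle the disordered micelle.
5. Check local resolution around the pore before placing side chains.

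This way, every loop you model will also be the channel's own.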